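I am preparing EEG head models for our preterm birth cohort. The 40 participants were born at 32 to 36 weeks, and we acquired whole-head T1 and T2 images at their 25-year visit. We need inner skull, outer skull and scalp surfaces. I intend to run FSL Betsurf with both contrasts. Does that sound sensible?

Yes, use both. The concern about T2 degrading Betsurf's outer scalp fit arises in newborn scans, at roughly 32 to 44 weeks postmenstrual age, where thresholding T1 is the better starting point. Your participants were imaged at 25, so these are adult heads, whatever their gestation at birth. Betsurf ordinarily uses T2 to help locate the skull boundaries you need. Run bet on the T1 with the -A2 option followed by the T2 filename, confirm the registration, and inspect all three surfaces over the images before building your models.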